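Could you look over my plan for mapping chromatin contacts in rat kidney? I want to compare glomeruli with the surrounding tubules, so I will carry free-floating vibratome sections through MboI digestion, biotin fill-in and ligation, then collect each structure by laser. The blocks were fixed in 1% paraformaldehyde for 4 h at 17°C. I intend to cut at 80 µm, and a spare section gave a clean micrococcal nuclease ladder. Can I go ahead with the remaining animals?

Taking that ladder as approval could leave you with libraries from barely cut chromatin. Micrococcal nuclease digests thick sections in which MboI works poorly. Cut at 8–10 µm instead, about one nuclear diameter, and rely on fixation for strength. Liver fixed your way withstands even 1.2% SDS at 65°C for an hour at that thickness. The cutoff comes from mouse liver, so first digest a kidney thickness series with MboI itself. Run the DNA beside an undigested control, and accept only a thickness that shifts it to a shorter smear.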